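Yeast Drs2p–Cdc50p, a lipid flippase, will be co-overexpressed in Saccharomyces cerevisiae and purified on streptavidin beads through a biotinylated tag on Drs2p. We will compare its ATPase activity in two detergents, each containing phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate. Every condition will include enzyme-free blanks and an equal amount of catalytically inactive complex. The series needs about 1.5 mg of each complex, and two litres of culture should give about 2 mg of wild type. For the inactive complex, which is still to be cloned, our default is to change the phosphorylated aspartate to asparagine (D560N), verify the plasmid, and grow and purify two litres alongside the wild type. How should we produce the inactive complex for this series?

A suitable control must lack Drs2p turnover, resemble the wild-type preparation and be available in sufficient quantity.

D560N removes the phosphate acceptor, so inactivity is well founded. Chromosomal Drs2p is untagged and should contribute negligibly after streptavidin purification. Enzyme-free blanks cover spontaneous hydrolysis and phosphate in the reagents, leaving the mutant to reveal contaminating ATPases.

Quantity is less secure. Two litres will supply 1.5 mg only if the mutant gives at least 75% of the expected wild-type yield. A verified plasmid would look the same whether that held or not, since sequence establishes neither expression nor assembly.

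There is also a specific reason for doubt. D560N cannot form the phosphoenzyme, which restricts the conformations it can adopt. Stability and association with Cdc50p may depend on conformation, and Cdc50p supports Drs2p folding and export from the endoplasmic reticulum. The mutant could therefore yield less complex. Because the tag is on Drs2p, even a normal protein yield could conceal subunits lacking their partner. Neither loss has been measured, but a modest one would leave the series short.

An alternative is to change the glutamate of the DGET motif to glutamine (E342Q). This permits phosphorylation but strongly inhibits dephosphorylation, stalling the pump in a different state. Its yield is also unknown, and slight residual turnover is possible, but making it adds little work while cloning is still ahead.

The plan is therefore to clone D560N and E342Q together and run one small purification beside wild type, comparing yield, Cdc50p content and ATPase activity. Then scale up whichever inactive mutant gives more intact complex, setting the culture volume from its measured yield to provide about 2 mg.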